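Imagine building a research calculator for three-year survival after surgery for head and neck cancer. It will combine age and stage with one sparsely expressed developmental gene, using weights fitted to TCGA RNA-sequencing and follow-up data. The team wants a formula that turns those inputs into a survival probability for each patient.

Work backward from the prediction. A Cox model gives S(3) = S₀(3)^exp(βz + clinical terms), where S₀ is baseline survival and z is standardized log expression. That expression value comes from reads that a pipeline has assigned and normalized. Processing therefore enters the prediction both through the patient's z and through the fitted weight β.

Standardization removes differences in offset and scale, but it cannot undo a change in patient order. Such reordering occurs for LHFPL5 in TCGA lung adenocarcinoma and clear cell kidney cancer, and it can decide whether a gene appears prognostic. Whether other scarce transcripts share the problem remains open, so test this one before fixing its weight.

One serviceable approach is to choose GDC STAR or legacy RSEM as primary before inspecting survival. Standardize both within the same patients and fit identical models. Report both values of exp(β), their 95% intervals, the Spearman correlation and the fraction who cross the median. Then calculate each patient's S(3) from each fit.

Build the calculator on the primary source, name its required pipeline, and disclose any dependence of the predictions on that choice.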